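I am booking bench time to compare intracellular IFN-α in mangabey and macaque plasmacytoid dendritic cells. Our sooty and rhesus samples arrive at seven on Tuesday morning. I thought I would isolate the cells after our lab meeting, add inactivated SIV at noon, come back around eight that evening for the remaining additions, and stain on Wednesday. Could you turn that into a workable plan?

Leaving brefeldin A until evening is a common schedule, but it lets the short mangabey IFN-α burst escape before you trap anything. Macaques produce for longer, so you would exaggerate the species gap.

Begin isolating at seven, since holding blood may also blunt mangabey cells. If virus goes in at nine, add 10 µg/mL brefeldin A to both species at eleven, when induction is already strong. Harvest 18 hours after stimulation. Direct evidence on timing is sparse, so include wells blocked at 4 and 8 hours as a check.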